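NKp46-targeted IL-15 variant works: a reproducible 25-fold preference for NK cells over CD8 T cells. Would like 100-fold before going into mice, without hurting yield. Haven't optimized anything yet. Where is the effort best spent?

Your effort is best spent weakening IL-15 a little further at its CD122 interface. NKp46 anchoring should rescue activity on NK cells while CD8 potency falls, until the cytokine becomes too weak to rescue.

I would work in this order:

- Make 8 to 12 variants spanning mild to strong attenuation, starting with established positions such as D61 and N65. Use small parallel transfections, and drop any with reduced titer or more aggregate by size exclusion.
- Try the best two with linkers of roughly 5, 15 and 25 residues and the alternative fusion orientation. Do this first if your maximal NK response is already reduced.
- Improve NKp46 affinity or valency if binding is weak or those steps plateau. This takes longer, and format changes put yield at greater risk.

Screen by 20 minute pSTAT5 in PBMCs from three donors, gating both populations in the same well. Include an untargeted version, because NK cells carry more CD122 and some of your 25-fold is probably intrinsic. Choose on NK potency and maximal response as well as ratio, then confirm with five-day proliferation, where the window can differ.

Test mouse splenocytes early if you plan to use ordinary mice. Your binder may not recognize mouse NKp46, and attenuation can differ on mouse receptors, so you may need a surrogate or a humanized model.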